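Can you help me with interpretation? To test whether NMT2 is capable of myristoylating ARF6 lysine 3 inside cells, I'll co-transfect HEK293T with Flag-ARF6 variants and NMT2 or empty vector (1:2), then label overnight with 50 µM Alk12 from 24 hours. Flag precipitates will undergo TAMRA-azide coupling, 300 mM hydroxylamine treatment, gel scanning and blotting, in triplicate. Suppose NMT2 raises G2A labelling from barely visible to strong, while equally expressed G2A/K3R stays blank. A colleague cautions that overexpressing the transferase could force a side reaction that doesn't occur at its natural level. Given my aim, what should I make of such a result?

The telling detail is the comparison between G2A and G2A/K3R. G2A removes the N-terminal glycine that NMT normally acylates, so strong labelling of that mutant needs another acceptor. Hydroxylamine strips thioester-linked label from cysteines, so the surviving signal points to an amide bond. Losing that signal when lysine 3 becomes arginine, which keeps the charge but cannot take the acyl group in the same way, points to that lysine's side chain. Equal expression rules out a simple shortage of protein, and the empty vector comparison ties the increase to NMT2.

Your colleague is right that abundant enzyme can drive a reaction that is inefficient at natural levels. That would matter if you were claiming that endogenous NMT2 modifies a substantial fraction of wild-type ARF6, or that the modification has a physiological role. But you are asking whether NMT2 can do it inside cells, and supplying extra enzyme is a fair test of that. Even a reaction favoured by high expression is one the enzyme is capable of. The blank double mutant also shows that the extra NMT2 is not labelling ARF6's other lysines indiscriminately.

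If the pattern holds across your triplicates, take the answer as yes. Quantify TAMRA fluorescence relative to precipitated Flag signal, and report that overexpressed NMT2 can myristoylate ARF6 G2A at lysine 3 in HEK293T cells, as judged by hydroxylamine-resistant, K3-dependent Alk12 labelling.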